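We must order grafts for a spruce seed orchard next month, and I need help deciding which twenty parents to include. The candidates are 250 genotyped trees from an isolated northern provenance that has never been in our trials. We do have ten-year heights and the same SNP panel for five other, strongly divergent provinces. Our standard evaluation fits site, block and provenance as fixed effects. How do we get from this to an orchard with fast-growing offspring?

Your candidates' provenance has no height records, yet your model treats provenance as fixed. Orchard gain depends on ranking those candidates accurately, and that term usually erodes accuracy within an untested population, probably by discarding information about shared alleles. Substituting principal components occasionally does far greater harm.

Adjust heights for site and block while retaining genetic differences between provenances. Then run intercept-only genomic BLUP, y = μ + u + e, with Var(u) = Gσ² and the relationship matrix G spanning trial trees and candidates.

Experience elsewhere is mixed, so verify this choice before grafting. Exclude each tested provenance completely, and score every model by its correlation with height inside that provenance. Random folds would mask the differences. Weigh the worst loss along with the mean, and keep structure terms only if they win consistently.

Choose twenty trees with high predicted u, avoiding close relatives. If subtracting the leading components from G leaves few links between northern and trial trees, graft extra parents and thin after progeny testing.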